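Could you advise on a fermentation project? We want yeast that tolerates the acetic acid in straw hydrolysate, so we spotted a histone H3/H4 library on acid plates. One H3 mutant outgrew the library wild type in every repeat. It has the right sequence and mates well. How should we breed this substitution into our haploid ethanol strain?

Growth like this comes from the stock's whole genome, including any acquired mutations or change in ploidy, so repeats cannot single out the substitution. Before breeding, compare its DNA content with known haploids and diploids by flow cytometry, because a diploidized stock still mates but the cross yields mostly dead spores. Above all, integrate the allele into a fresh haploid and build a wild-type control identically, deleting the other H3-H4 locus in both. Test several independent, confirmed haploid isolates with and without acid. Even strong phenotypes can disappear, so credit the substitution only if tolerance returns and segregates with it.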